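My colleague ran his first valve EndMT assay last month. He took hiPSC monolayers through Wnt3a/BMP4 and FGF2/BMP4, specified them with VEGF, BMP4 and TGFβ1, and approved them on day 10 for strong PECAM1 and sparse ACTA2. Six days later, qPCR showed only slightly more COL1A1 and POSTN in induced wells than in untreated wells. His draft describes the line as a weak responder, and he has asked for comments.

The specification medium contained BMP4 and TGFβ1, both of which promote EndMT. His untreated cells may therefore have made much of the transition themselves, even after a clean day-10 stain. Two largely mesenchymal groups would give just the small difference he saw.

He should first compare untreated day-16 RNA with any saved day-10 material. Falling PECAM1 with rising COL1A1, POSTN, CDH2 or TWIST1 would indicate an unstable baseline, although it would not separate conversion from overgrowth.

Unless he can demonstrate stability, he should repeat the differentiation with VEGF as the sole specification factor. That means E6 with 100 ng/mL VEGF-165 from day 4, renewed every second day and continued undiminished in controls. From day 10, induced wells instead receive E6 containing 100 ng/mL FGF2 and 50 ng/mL TGFβ1.

At day 16, he can expect roughly half the induced cells to express ACTA2, against about one in seven controls. The evidence is limited, and some labs see drift much later, so he must confirm that his own controls retain PECAM1 and nuclear NFATC1 before judging the line.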